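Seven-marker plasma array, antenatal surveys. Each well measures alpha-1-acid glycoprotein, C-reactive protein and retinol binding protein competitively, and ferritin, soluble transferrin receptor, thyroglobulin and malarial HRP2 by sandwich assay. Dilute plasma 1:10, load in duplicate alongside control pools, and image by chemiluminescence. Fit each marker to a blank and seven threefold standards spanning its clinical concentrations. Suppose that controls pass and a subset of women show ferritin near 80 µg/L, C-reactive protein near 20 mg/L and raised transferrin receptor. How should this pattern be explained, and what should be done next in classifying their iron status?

C-reactive protein near 20 mg/L indicates inflammation, which raises ferritin independently of iron stores, so 80 µg/L does not establish sufficiency. Transferrin receptor is less affected by inflammation, and its elevation suggests masked iron deficiency, although malaria, haemolysis and the increased erythropoiesis of pregnancy also raise it. With controls passing, the pattern is best read as biological.

Next, adjust ferritin for C-reactive protein and alpha-1-acid glycoprotein by regression, and use HRP2 to account for current or recent malaria. Apply the survey's pregnancy cut-off, commonly 15 µg/L, and report adjusted and unadjusted prevalence. Classify women whose adjusted ferritin remains normal despite raised receptor as possibly deficient, checking haemoglobin and retesting after recovery where feasible.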